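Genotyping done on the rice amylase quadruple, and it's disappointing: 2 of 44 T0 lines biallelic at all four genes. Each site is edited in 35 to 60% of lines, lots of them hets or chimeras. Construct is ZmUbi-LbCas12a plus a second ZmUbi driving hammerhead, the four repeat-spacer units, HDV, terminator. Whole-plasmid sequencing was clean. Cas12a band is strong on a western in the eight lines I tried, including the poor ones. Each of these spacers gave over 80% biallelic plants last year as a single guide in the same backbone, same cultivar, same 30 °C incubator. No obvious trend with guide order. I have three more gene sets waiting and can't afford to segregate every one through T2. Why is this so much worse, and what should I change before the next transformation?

My best bet is the array design. Although Cas12a processes its own arrays, a compact one with ribozymes only at its ends can edit poorly in rice, even from its own ZmUbi. Your western and single-guide results largely clear the protein, spacers and temperature, and a similar drop at all four sites points to something they share.

Rebuild it as four tandem hammerhead-crRNA-HDV units by Golden Gate. Keep the second ZmUbi, since the same units tend to give fewer complete knockouts when placed on the Cas12a transcript. The mechanism is uncertain, but may be poor accumulation or processing of the array, including misfolding with the ribozymes. If your singles were each released by their own hammerhead and HDV, they never depended on array processing. In any compact array you keep, add a direct repeat after the fourth spacer if it's missing, although that alone should mainly affect the last guide.

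Less likely, with four guides now sharing one pool of enzyme, each site may be cut later, giving hets and chimeras. A strong band doesn't tell you how much is loaded. A more active enzyme, such as intron-containing LbCas12a D156R, should help. Silencing of the duplicated ZmUbi is unlikely, since the same backbone worked before.

Compact arrays do work well in some labs, so before committing the other sets, compare the singles, a pool of the four singles, the present array and the rebuilt versions in protoplasts, using equal total DNA and amplicon sequencing at 48 hours. If the pool beats the array, blame the array. If both fall equally below the singles, blame sharing. Confirm the winner by counting biallelic quadruples in at least 30 stable lines. If you can't test, I'd use individually ribozyme-flanked guides with D156R. Either way, check the repetitive plasmid after passage through Agrobacterium.

Even 80% biallelic editing per site gives only about 40% quadruples if sites behave independently, and in-frame deletions reduce that further, so keep aiming for 40 or more lines. An extra two weeks on selection, then regenerating only the best-edited calli, improves the odds.

For the amylase set, your two lines may suffice if all eight alleles are disruptive. Self a Cas12a-positive triple as a backup.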